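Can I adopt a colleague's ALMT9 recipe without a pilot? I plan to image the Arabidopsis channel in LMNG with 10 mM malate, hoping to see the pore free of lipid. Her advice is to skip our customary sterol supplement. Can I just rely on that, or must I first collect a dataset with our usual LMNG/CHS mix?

Yes, rely on it, since the effect is established for this very protein in detergent. Cholesteryl hemisuccinate (CHS) puts its succinate into malate sites, and such preparations give the same lipid-plugged classes with or without malate. Omitting it and classifying thoroughly recovers unplugged classes in malate, although most particles stay plugged. Claiming that malate causes those classes would take a CHS-free, malate-free control, but finding them needs no pilot. Extract in 2% dodecyl maltoside alone, exchange into 0.005% LMNG with 10 mM malate, and sort particles by density in the pore and its lateral openings.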